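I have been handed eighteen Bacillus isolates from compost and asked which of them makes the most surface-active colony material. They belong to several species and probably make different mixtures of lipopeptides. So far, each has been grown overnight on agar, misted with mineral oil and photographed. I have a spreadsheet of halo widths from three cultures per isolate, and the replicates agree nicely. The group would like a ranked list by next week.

Before I sort that column, I should think about what makes a halo wide. The surfactant has to act on the oil, but it also has to travel there. A poorly soluble one could stay beside its colony and score badly in every replicate. Since these isolates probably differ in chemistry, I need a second measurement that requires no movement across agar. Nobody knows how often halos change the order, so I will test all eighteen both ways.

1. I will spot 5 µL of each culture on parallel plates of 1.5% tryptic soy agar and grow both sets for the same time, using three independent cultures per isolate.
2. I will mist one set, photograph it immediately and measure from colony edge to halo edge.
3. I will scrape each unsprayed colony into 500 µL of sterile water and vortex for 10 seconds.
4. I will put 20 µL on flat Parafilm, photograph it after one minute and measure its diameter, alongside water and 1% SDS. A wider drop means more activity.

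The rest of my plan is sensible but unvalidated. If colony sizes differ, I will match the suspensions by optical density, and a nonproducer extract will reveal any spreading due to cells or medium. I will calculate relative spreading as (sample − water) / (SDS − water) and separate extracts that plateau with twofold dilutions.

Then I will rank by each assay, treat differences within replicate error as ties, and plot spreading against halo width. Strong spreading with a small halo suggests retained surfactant. The reverse suggests that it has entered the agar or is too dilute in my extract. I will retest such isolates and report both values without averaging.

The group asked about colony material, so the drop ranking answers them, while halos describe reach. Only isolates negative in both count as inactive. I must also note that neither assay gives a concentration and that water may leave very hydrophobic lipopeptides behind.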